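Copying a mixture changes its proportions, and copying it again changes them the same way. Plant geneticists meet this when cloning a gene's transcripts. With one primer, a minor form can supply most clones in every replicate, probably because its leader sequence amplifies more readily than its rival's. Repetition confirms the preference.

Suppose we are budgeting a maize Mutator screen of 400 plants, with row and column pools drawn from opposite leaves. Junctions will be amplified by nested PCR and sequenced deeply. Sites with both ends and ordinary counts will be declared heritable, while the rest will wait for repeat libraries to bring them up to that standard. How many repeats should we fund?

The budget treats a shortfall as bad luck, whereas a shortfall tied to sequence returns on every attempt. Each junction, like each transcript, has its own recovery, probably set by its repeat variant and flanking DNA. Even the two ends of one insertion commonly differ more than tenfold. Many real insertions would fail every round and be written off.

Transcript cloners need another primer because they want the predominant form. We need only presence, so reproducibility helps us: a weak insertion tends to be similarly weak in its row and column. Fund no repeats for that purpose. Sum both ends, normalise pool totals, and call sites above background in exactly one row and one column, even if one end is absent. Spend the savings on progeny tests that include faint and one-ended calls.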